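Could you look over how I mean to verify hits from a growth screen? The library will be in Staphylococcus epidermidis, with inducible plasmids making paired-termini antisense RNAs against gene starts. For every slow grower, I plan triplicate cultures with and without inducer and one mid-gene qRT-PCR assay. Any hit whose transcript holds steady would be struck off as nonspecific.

That rule could discard real hits, because mid-gene signal can persist while binding-site signal nearly disappears. Either a cut message leaves a lasting fragment, or perhaps it stays whole while antisense impedes both translation and your assay.

Give each hit a primary pair with one primer in the targeted stretch and one outside, so the construct cannot amplify exponentially. Labs get differing results here, so compare both positions yourself. Include a 1:1 induced and uninduced RNA mixture before reverse transcription, where a large shortfall from the linear average signals interference. Strike off nothing on mid-gene data alone.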